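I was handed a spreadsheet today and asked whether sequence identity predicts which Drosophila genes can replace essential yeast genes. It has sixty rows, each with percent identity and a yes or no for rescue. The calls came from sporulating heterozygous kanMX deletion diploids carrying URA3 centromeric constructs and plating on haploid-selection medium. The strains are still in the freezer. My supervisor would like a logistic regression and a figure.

My regression needs trustworthy noes. Plating can lose perhaps a third of rescues, even native ones, so I might just model which rescues show clearly. First I'll dissect tetrads for every no, with empty-vector and native controls, allowing a week on rich medium. Recurring G418-resistant, Ura-positive spores that fail on 5-FOA make it a yes, even as tiny or third survivors. A no stands only with sound controls and about fifteen plasmid-bearing wild-type spores scored. Evidence for that fraction is thin and labs disagree, so I'll count my changed labels before fitting.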